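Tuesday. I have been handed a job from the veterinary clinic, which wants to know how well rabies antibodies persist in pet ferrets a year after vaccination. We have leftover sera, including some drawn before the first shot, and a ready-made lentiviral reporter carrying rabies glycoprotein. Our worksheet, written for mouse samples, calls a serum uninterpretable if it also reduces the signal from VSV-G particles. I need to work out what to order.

Most people would copy the mouse worksheet, but that could make me discard good samples. Ferret serum may suppress VSV-G without any VSV exposure, and neither heating nor receptor-destroying enzyme reliably prevents it.

I'll order particles bearing RdPro, derived from RD114, and compare both controls across full dilutions of several prevaccination and postvaccination sera. My control must hold near its no-serum signal, within replicate scatter, with no slope. The evidence comes only from limited influenza work, so RdPro needs checking in these pets too. I'll write the exclusion rule afterward.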